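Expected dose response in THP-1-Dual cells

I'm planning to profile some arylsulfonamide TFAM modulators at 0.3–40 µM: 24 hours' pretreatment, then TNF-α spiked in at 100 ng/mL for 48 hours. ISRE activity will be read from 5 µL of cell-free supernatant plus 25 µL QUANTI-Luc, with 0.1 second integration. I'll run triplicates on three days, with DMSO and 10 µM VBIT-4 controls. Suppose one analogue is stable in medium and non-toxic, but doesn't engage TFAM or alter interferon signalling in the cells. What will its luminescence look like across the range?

The ISRE reporter in these cells is secreted Lucia luciferase, which accumulates in the medium and oxidises coelenterazine. An analogue that leaves viability and signalling unchanged should leave that accumulation unchanged, so any apparent response would have to arise mainly at the reading step.

Compound does travel with the supernatant and could inhibit the enzyme or absorb its blue light. However, 5 µL into a final 30 µL is a sixfold dilution, giving 0.05–6.7 µM, with less free after serum binding. Optical quenching is negligible: even an extinction coefficient of 10,000 per molar per centimetre would give an absorbance of only about 0.01 over a 1–2 mm path, and ordinary arylsulfonamides barely absorb blue light.

Direct inhibition would require an IC50 of roughly 25 µM or lower to remove a fifth of the signal at the top dose. Some sulfonamides inhibit some luciferases, but that activity depends on the particular compound and enzyme, and nothing given suggests it for this analogue against Lucia. It is an unlikely outcome here. For analogues that do suppress the signal, spiking compound into supernatant from stimulated cells just before reading would readily check it.

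The luminescence should therefore be essentially flat from 0.3 to 40 µM, at about 100% of the TNF-α plus matched DMSO control, with ordinary scatter and no measurable IC50. It will stay at the stimulated level, above the unstimulated baseline, while VBIT-4 should lower the signal to the extent that the response depends on VDAC-mediated mitochondrial DNA release.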